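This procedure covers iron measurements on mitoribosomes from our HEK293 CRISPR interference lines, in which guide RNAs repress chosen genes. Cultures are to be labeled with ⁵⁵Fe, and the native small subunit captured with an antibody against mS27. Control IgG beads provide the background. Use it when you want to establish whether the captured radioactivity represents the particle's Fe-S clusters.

1. Prepare cells with non-targeting, ISCU2, and combined mS25 and bS18m guides, and verify repression. ISCU2 alone is an unsafe test, since cells lacking core assembly factors build up iron and may give higher counts despite real clusters.
2. Count lysate, antibody beads and IgG beads for each condition, and divide by input protein. The response to core depletion differs from lab to lab, so you need to know yours.
3. Blot the captured material, because recovering less complex also lowers counts.
4. Assess the ISCU2 samples. Trust a decrease with stable background and recovery, as contamination only adds signal. Treat flat or increased counts with raised lysate iron or background as uninformative. If everything is unchanged, obtain independent evidence.
5. Where surplus iron could obscure a decrease, turn to the mS25 and bS18m samples. These proteins ligate the clusters and also support assembly, so their removal tests association with the particle without locating the iron.
6. Confirm that their lysate ⁵⁵Fe resembles the non-targeting control. If so, score a fall toward the IgG level as specific binding.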